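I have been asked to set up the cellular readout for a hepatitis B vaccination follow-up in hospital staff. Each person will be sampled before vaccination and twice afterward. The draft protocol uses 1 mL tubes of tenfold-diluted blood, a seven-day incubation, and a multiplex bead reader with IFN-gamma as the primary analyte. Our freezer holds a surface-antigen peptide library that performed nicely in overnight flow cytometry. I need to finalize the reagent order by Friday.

Using the library would save money, but it has only proved itself overnight. These tubes must keep dividing T cells stimulated for days, and proteases in the blood will probably break down the peptides well before harvest. Beads cannot detect cytokine that was never made. I could end up with three flat visits and wrongly conclude that vaccination did nothing, while my mitogen tubes looked perfect.

So I will order recombinant surface antigen and use it at 5 µg/mL at every visit. The library stays with the flow assay or isolated PBMC. I won't count on adding extra peptide, because that remedy is untested.

Protein brings a contamination risk. Exposure in EU/mL is EU/mg × µg/mL ÷ 1,000, so staying below 0.1 EU/mL means specifying under 20 EU/mg. I also want an irrelevant protein made the same way.

The evidence here is slim, and not every lab sees the problem. Before enrollment I will compare library and protein, overnight and on day 7, in vaccinated and unexposed volunteers. A library response that appears only overnight would support my choice.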